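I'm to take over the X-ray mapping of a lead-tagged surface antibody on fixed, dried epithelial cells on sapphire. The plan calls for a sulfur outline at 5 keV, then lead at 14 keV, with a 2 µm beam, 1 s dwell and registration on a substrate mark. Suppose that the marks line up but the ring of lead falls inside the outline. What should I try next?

The lead map would be my second look at something already irradiated once. A measurement can leave its object changed, and later measurements then faithfully record the changed object. Matching marks would only tell me that I had aligned the sapphire.

Fixing and drying don't guarantee stability, as such cells can contract under a 5 keV scan, probably from the absorbed dose. The antibody would travel inward with the surface and look internalised against the earlier outline. I could waste weeks revising a sound labelling protocol. Not every lab sees contraction, though, so I need to check it here.

I'll take unexposed cells, photograph them and reverse the order: lead at 14 keV first, with full spectra, and the 5 keV outline last. The cell can still shrink during that final scan, so I'll use spares to find the briefest workable dwell. Then I'll photograph again, compare dimensions and look for distortion along the slow scan direction. If contraction was responsible, the lead ring should now follow the cell's edge in the initial photograph.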